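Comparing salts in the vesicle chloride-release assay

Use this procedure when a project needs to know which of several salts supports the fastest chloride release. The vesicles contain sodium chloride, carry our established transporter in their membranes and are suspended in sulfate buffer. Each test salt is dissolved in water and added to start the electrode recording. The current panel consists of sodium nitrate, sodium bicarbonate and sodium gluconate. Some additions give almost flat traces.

1. Keep the stocks in water, because these simple salts do not form amphiphilic aggregates. Retesting from DMSO is for self-associating amphiphiles, whose activity aqueous delivery can conceal. Even for those, findings vary and call for a side-by-side solvent check.

2. Add each salt to the same final concentration, so that the gradients are comparable.

3. Subtract matching runs on transporter-free vesicles to remove leakage and electrode interference.

4. Rank the corrected rates as usual. A flat trace means that the anion supports little exchange under these conditions.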